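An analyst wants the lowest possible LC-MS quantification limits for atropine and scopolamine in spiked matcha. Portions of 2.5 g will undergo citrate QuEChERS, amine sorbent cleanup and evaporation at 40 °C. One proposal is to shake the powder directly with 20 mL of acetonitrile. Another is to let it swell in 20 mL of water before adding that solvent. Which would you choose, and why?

Model answer: The obvious concern is that solvent cannot penetrate unswollen leaves, but matcha is finely powdered and these alkaloids are applied from outside.

The more consequential difference is that one proposal produces an extra fraction destined for waste. If the target's properties draw it there, the retained material understates the original. Large bundles of the protein vimentin, for example, are barely seen by electron microscopy, probably because they adhere badly to the support or leave with the washes.

Here the salts force the added water into its own layer, at pH 5 to 5.5. With pKa values near 9.8 and 7.6, atropine and scopolamine are over 99% ionised and probably linger in it. Water may also extract substances that suppress the detector response. Hydrated tea gives markedly smaller peaks, so swelling would be expected to sacrifice the sensitivity wanted.

I would choose acetonitrile alone. Add labelled standards, vortex with the solvent for one minute, and shake for 30 minutes before adding 1.6 g of salts. To confirm the choice for matcha, obtain raw areas by both routes for blanks spiked before extraction (A), blanks spiked afterward (B), and a solvent standard (C). A/B measures recovery, while B/C below one reveals suppression. Hydrate only if these uncorrected figures favour doing so.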